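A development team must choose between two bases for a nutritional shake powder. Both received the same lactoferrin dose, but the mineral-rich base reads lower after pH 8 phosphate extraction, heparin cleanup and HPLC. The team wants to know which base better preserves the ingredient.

Spike both bases before ranking them, because matrix binding and calcium can make intact lactoferrin appear lost. Plain phosphate often performs well, but results vary between laboratories, especially for partially hydrolysed formula.

For recovery below roughly 90%, extract fresh portions in phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Include all four and hold the pH at 6.0, since recovery drops towards 8. Consider two or three extractions below 100 mg/100 g. This fix has narrow support, so compare the bases only after both recover spikes well.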